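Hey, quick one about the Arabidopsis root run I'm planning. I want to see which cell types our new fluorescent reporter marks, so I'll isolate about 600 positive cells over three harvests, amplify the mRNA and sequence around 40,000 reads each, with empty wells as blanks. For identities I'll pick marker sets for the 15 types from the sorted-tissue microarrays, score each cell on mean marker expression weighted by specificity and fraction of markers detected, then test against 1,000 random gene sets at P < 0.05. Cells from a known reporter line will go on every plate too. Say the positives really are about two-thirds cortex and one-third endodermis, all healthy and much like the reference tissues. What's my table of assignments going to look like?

Let's follow a cell through the run. First we digest its wall in enzymes and osmoticum, which also switches on wound and stress genes. Then it meets sorting fluid, plastic and lysis buffer, where we can lose fragile cells or pick up RNA from burst neighbors. To change identities, those steps would have to overwrite a whole marker program. But the sorted reference tissues went through protoplasting too, our cells are healthy and resemble them, and the blanks and known line would expose substantial contamination. The fluorescent protein should add little beyond its own transcript.

Next we amplify and sequence, losing many rare transcripts. Could 40,000 reads leave us without enough markers? We should still detect very roughly a couple of thousand genes per good cell, and we're scoring whole sets. Even if we see only a quarter of the cortex markers, that comfortably beats a few stray hits from another type. The random sets suffer dropout in the same cell as well. We would need to lose nearly all the informative markers, which should happen mainly in the occasional poor library.

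Finally, we're running 15 tests per cell. If the 14 wrong sets behaved like independent random sets, about half our cells would get an extra hit. But those sets were chosen for expression in other tissues, so they should usually score below random genes here. We can expect some secondary hits, especially between the related cortex and endodermis, but they should rarely outrank the true identity.

So our table should be dominated by cortex and endodermis at about two to one, approaching 400 and 200 cells, less a minority that are unassigned or ambiguous. The other 13 types should have few top assignments, and the known line should land in its expected type. Where several types pass, we list the strongest and flag the others.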